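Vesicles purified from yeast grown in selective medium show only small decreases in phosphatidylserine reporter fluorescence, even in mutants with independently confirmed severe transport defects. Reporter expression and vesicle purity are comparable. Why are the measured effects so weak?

My best bet is that background is compressing the differences. Yeast secretory vesicles give some Lact-C2 signal even without phosphatidylserine (PS), and in synthetic medium this may exceed half the parent's signal. Matching expression and purity does not cancel it.

How high it runs is uncertain, so measure yours first. Prepare PS-free vesicles from a cho1 deletion of your parent, with the same reporter and medium, adding 1 mM ethanolamine to all cultures. Vesicles without reporter and with a nonbinding reporter are useful extra controls. Using fluorescence per phospholipid, estimate the exposed PS remaining as (mutant − cho1Δ) / (parent − cho1Δ). If your floor were 60% of the parent, a mutant reading 70% would retain only 25%. This assumes equal background across strains and a linear response above it.

The reporter may also be responding over too narrow a range. When a high-affinity probe such as Lact-C2 is expressed in cells, most of it may stay membrane bound even after PS falls substantially, so fluorescence reflects the amount of available probe. Try adding purified probe to vesicles from reporter-free cells, calibrated against liposomes containing about 0 to 20% PS.

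The medium can change the lipids too. Inositol and choline alter phospholipid synthesis, and standard synthetic medium lacks the choline found in rich medium. Slower growth may also let residual transport keep up with demand. Either could narrow the gap between parent and mutant. Compare the parent, cho1Δ and your strongest mutant in selective medium and after two or three doublings in YPD, where background may be much lower, harvesting at the same log-phase density. Check viability and plasmid retention, integrating the reporter if needed.

Finally, a severe transport defect need not cause a large change in steady-state PS. Parallel routes can compensate, and the reporter sees only the cytosolic leaflet, where flippases may maintain PS despite a smaller total pool. If the alleles are conditional, confirm that the defect is present under your actual harvest conditions.

If the effects stay weak after subtracting each medium's own background, measure PS directly by TLC or mass spectrometry in parent and mutant vesicles from both media. A large chemical decrease with little fluorescence change points to the probe or leaflet distribution. A chemical decrease only in YPD implicates the medium. If PS barely changes in either, the small effect is probably real, and a pulse-labelling assay of transport will be more informative.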